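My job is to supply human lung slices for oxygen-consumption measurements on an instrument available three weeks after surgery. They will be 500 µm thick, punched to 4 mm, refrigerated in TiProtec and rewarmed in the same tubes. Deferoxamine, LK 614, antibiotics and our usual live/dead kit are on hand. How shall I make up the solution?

If I optimize with the usual kit, I will be inferring that machinery runs from the fact that it is still in one piece. That errs towards optimism, since running takes more. Nerve terminals can keep a signal of associated fusion proteins after release has been blocked, probably because incomplete complexes remain.

For me, sealed membranes would be the lingering signal and respiration the release. I could approve a poor recipe and waste the booking. In fact, the two iron chelators roughly halve Alamar Blue activity in such slices at three weeks, though harmless to it at two. By four weeks the deficit is fivefold, and staining still shows no difference. This is unexplained and rests on one assay, so for oxygen consumption it is a suspicion.

I will use 500 µL per punch with 1% penicillin/streptomycin and neither chelator. Beforehand I will split pilot tissue within donors between both versions, wait the full 21 days, rewarm for three hours at 37 °C, and judge by Alamar Blue and oxygen uptake.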